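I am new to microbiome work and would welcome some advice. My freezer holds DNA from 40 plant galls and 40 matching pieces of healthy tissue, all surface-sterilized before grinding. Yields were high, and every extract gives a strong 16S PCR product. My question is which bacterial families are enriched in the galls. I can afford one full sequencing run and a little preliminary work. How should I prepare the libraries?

Most people would amplify with universal primers and discard plant reads afterwards, but that can mean discarding 80–99% of the run. Chloroplasts and mitochondria carry related rRNA genes, and they probably account for your strong products.

Spend the preliminary money on sequencing a few V5–V7 libraries. Use 799F/1193R, which discriminates against chloroplasts, and gel-purify away the larger mitochondrial band. Success is uneven across labs and tissues, so let your own classified reads decide. If they are mostly bacterial, you have your protocol.

Should the plant still dominate, make a blocking oligo for each organelle that appears. Each needs an exact match to your host's rRNA gene, a poor match to bacteria, a melting temperature exceeding the primers', and a non-extendable 3′ C3 spacer. Include them in the first PCR, adjusting annealing temperature and concentration from an initial five- to tenfold excess, and continue selecting by size. In galls, suppressing both organelles can multiply the bacterial share by roughly twenty.

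Before the big run, sequence a blank and three extracts prepared each way, comparing composition at equal depth. Then treat all 80 identically, setting filtered depth to the bacterial rarefaction plateau divided by the lowest bacterial share.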